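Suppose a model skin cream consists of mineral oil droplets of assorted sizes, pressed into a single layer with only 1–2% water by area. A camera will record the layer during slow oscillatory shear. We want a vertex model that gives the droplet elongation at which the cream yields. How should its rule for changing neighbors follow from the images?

A quick geometric calculation would miss the yield elongations, although it would capture their rise with packing.

At packing fraction φ, with ρ droplets per unit area, the water area per droplet is (1−φ)/ρ. That water sits in junctions whose width scales as its square root. Junctions therefore touch at a center separation ℓ = α√((1−φ)/ρ), and ideal geometry gives α ≈ 2.

Using that cutoff assumes contacts survive until touching. They appear to vanish earlier, though the support is only qualitative snapshots and an indirect fit, and junctions might meet between frames. So leave α free.

Imposed shear divides into shape change and rearrangement. From tracked droplets, plot the shape-change share against elongation along the shear. Yield is where it equals 0.5. Fit α to these elongations, expecting roughly double the ideal value.

Simulations start failing at ℓ√ρ = α√(1−φ) = 0.3, so doubled α implies running above about φ = 0.995 and extrapolating to the cream.

Since α can absorb unrelated errors, treat it as a calibration unless faster movies confirm early collapse.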